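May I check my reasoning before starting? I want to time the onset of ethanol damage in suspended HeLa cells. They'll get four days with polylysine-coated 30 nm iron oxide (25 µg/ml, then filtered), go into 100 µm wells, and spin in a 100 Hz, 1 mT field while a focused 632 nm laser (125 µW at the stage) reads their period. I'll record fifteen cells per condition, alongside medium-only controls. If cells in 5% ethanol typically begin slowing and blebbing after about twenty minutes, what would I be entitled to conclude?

I start with what the two groups share: particles, suspension, field and laser. Damage from those alone would appear in the medium-only cells, but the comparison would not cancel an injury that emerged only when ethanol had weakened them.

Could the laser do that, given that iron oxide absorbs some red light? Even if a cell absorbed all 125 µW, conduction into water over a radius of about 10 µm would limit warming to roughly 2°C. It should absorb only a small fraction, making tenths of a degree or less more realistic, whereas I would need several degrees to worry. Photochemical injury is also unlikely to dominate at this power and wavelength over twenty minutes without an added photosensitiser.

Next I ask what ethanol changes besides the cells. At 5%, it raises viscosity by roughly 15 to 20%, so absolute periods will differ between groups. That offset appears on mixing, however, and cancels when each cell is compared with its own early period in ethanol. It cannot explain delayed slowing accompanied by visible blebs. Evaporation would lower the dose, but should be minor over this interval in a covered chamber.

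Provided the controls keep steady periods and smooth outlines, I would conclude that 5% ethanol causes detectable morphological damage after about twenty minutes in these suspended, nanoparticle-loaded HeLa cells, and that rotation tracks its onset. I would time this from ethanol addition and report the spread across the fifteen cells. It marks the onset of blebbing and increased drag, which need not coincide with the first molecular injury or with death.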